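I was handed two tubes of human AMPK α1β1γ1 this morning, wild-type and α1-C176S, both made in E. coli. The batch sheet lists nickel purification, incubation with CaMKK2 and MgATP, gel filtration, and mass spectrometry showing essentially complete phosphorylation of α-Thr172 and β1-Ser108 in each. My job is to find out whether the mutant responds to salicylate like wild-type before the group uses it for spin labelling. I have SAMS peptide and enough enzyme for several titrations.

My first question is whether these tubes are comparable. If they had come straight from bacteria without meeting an upstream kinase, I would expect wild-type to be a little over half phosphorylated on Ser108 and C176S to have none detectable. That phosphate steadies the pocket where salicylate binds, so a working mutant could look defective.

These stocks, however, have both been through CaMKK2, and their occupancy matches at both sites. It was measured by mass spectrometry, so antibody recognition near the substitution is no concern either. I can run an ordinary dose-response comparison with the proteins as supplied.

1. I will thaw both on ice, measure their concentrations and dilute them into the same assay buffer.
2. I will run a short time course to choose an enzyme amount and incubation time that keep product formation linear, including when salicylate is present.
3. I will prepare a salicylate series from zero to 10 mM, holding pH, SAMS peptide and MgATP constant. Blanks will contain no enzyme, and separate reactions with AMP will serve as activation controls.
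4. I will assay both proteins side by side in triplicate, then repeat on other days with fresh aliquots.
5. I will subtract the blanks and calculate specific activities. Fold activation is the rate with salicylate divided by the same protein's rate without it. I will report basal rates too, since a ratio can hide a change in them.
6. I will compare the curves with their uncertainties, quoting an EC50 only if the data define a plateau.

If the responses agree, I will recommend these batches for the labelling work. If the mutant is reproducibly weaker, I will report that as a real difference between equally phosphorylated enzymes. Neither outcome calls for another kinase or phosphatase treatment.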